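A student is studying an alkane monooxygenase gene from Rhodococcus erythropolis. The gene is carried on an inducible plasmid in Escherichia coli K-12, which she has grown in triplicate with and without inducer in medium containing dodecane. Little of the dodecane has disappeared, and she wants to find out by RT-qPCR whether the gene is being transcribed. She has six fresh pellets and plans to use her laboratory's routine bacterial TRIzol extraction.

The envelope of the harvested cell determines what it takes to release intact RNA.

**1. When does work on alkane genes call for special lysis?**

It does when the cells are Rhodococcus or Gordonia, which have a waxy mycolic acid layer. Steel beads seldom recover intact RNA from them. They are best given 40 mg/mL lysozyme without detergent for an hour at 37 °C, with purification on a silica column instead of with TRIzol.

**2. Do her pellets present that difficulty?**

They do not. Only the gene comes from Rhodococcus. The cells are E. coli, which has no mycolic acids and lyses readily by standard procedures. Neither the plasmid nor the dodecane gives it such a coat. An hour of warm digestion would merely allow time for transcripts to change.

**3. How should she continue?**

She should carry out her TRIzol extraction as planned, check the RNA's purity and integrity, and treat it with DNase. She can then compare induced and uninduced cultures, using controls without reverse transcriptase to reveal leftover plasmid DNA.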